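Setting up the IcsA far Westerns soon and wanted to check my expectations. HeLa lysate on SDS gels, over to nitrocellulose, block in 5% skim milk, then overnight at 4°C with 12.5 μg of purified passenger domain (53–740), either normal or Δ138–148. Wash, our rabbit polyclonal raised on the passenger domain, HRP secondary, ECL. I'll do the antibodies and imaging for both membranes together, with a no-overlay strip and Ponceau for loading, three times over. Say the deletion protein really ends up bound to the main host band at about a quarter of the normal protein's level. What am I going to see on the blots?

The signal depends on how much IcsA stays on the host band and how well your antibody detects it, so the thing to weigh is whether the deletion protein is harder to see. You've removed 11 of 688 residues, about 1.6% of the domain. That could be serious with a monoclonal or an antipeptide antibody directed at that stretch, but a polyclonal raised against the whole passenger domain should recognise many sites along it. To distort a fourfold difference appreciably, those few residues would have to account for a large share of the serum's reactivity, which is unlikely. I'd expect the two proteins to be detected about equally well.

The deletion also barely changes the molecular mass, so 12.5 μg gives essentially the same molar input. Processing and imaging the membranes together makes their intensities comparable, provided you use an unsaturated exposure. The band's position is set by the host protein that ran in the gel, so the deletion won't shift it.

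You should see the main band at the same height on both membranes, strong with normal IcsA and clearly fainter with Δ138–148. Ponceau should look alike, and the no-overlay strip should show little or nothing at that position. After background subtraction and correction for loading, the deletion band should come out at roughly a quarter of the normal intensity, with some scatter across your three runs.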